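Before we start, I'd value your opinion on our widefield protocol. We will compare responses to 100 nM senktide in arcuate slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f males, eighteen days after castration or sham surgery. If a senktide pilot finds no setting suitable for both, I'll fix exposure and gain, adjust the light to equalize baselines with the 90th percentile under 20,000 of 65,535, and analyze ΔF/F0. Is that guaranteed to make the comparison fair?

It works for keeping senktide responses within the camera's range, but it doesn't guarantee an unbiased comparison. Castration leaves these neurons severalfold brighter at rest, so expect to turn their illumination down to a third or much lower. The shams will then receive more light and could bleach differently. Also, if the extra brightness reflects higher resting calcium, which remains only a possibility, ΔF/F0 would be affected too. Go ahead with your protocol, log the delivered power, compare bleaching, and report amplitudes as fractional fluorescence changes.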